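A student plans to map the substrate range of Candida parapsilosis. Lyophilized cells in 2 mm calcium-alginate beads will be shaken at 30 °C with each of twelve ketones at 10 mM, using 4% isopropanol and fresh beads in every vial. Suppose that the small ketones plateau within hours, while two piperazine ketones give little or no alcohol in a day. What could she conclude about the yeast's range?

Model answer. Every measurement is made on a catalyst and its support together, yet the conclusion is to be about the catalyst alone. An ingredient that holds a support together can also change the activity inside it. Fast reactions conceal this, since even a weaker preparation reaches the plateau in time.

Here that ingredient is calcium. The small ketones would show that the cells are active, but the piperazine results would describe only these beads, and she could draw the yeast's range too narrowly.

With this yeast, fresh zinc-alginate beads can take sluggish ketones substantially further than calcium beads, even when the substrates carry amines. Zinc may support the zinc-containing reductase or alter the gel's permeability, but neither explanation has been tested. Its known drawback is faster decline on reuse, which her design avoids. Before excluding either ketone, she should drip half of one slurry into chilled 2% w/v zinc chloride and half into calcium chloride, cure both for 12 hours, wash three times in Tris, and compare conversion at 2, 4, 8 and 24 hours.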